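A hasty observer, seeing dye fill three dorsal neurons in the worm Pristionchus, would name them after the matching trio in C. elegans. All three names would probably be wrong, because one neuron appears to have gained uptake while another lost it.

Likewise, the marker O4 normally identifies oligodendrocyte-lineage cells, which make myelin. In reprogrammed rat fat cells, however, one added factor induces it without full conversion, inflating success. Both labels have been taken beyond the setting that gave them meaning.

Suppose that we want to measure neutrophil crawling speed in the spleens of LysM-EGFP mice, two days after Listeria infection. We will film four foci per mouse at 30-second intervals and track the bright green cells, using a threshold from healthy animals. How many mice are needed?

Any sample size here rests on an exported label, and such labels can admit unintended cells. Brightness, like the dye and O4, is being read in a new setting. At rest it distinguishes neutrophils from dimmer monocytes, but in established splenic infection the two largely overlap. More mice would only sharpen an average of both cell types.

Brightness identifies neutrophils only where independent markers confirm the separation. First run flow cytometry on healthy and day-two spleens at identical settings. Among CD11b-positive cells, compare EGFP in Ly6G-positive neutrophils and Ly6G-negative, Ly6C-high monocytes. Where overlap is substantial, add a neutrophil label for imaging, and calculate the sample size from variation between mice in those verified tracks.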